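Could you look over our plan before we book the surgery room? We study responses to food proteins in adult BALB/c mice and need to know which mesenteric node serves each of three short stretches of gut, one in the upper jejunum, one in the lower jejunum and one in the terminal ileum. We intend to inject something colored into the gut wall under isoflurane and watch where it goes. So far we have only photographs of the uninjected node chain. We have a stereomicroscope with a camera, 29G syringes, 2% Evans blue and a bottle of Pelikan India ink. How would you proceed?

Your equipment is fine, but buy black Chinese calligraphy ink before you book. The AMI brand is known to work. This choice matters more than anything else, because the tracer must both stay within your segment and enter its lymphatics quickly. Calligraphy ink forms a compact spot and reaches the node within seconds.

Both of your tracers would mislead you. Evans blue at 2%, like Chicago blue, drains within minutes but spreads along the gut, vessels and nodes, so your three territories would look too broad. India ink, like graphite suspension, stays put without visibly draining, so a correct injection would look like a failure.

1. Try the new ink in the ileum first. Use it as supplied, since no best dilution is established. Accept the bottle if the spot stays compact and a vessel and node darken within a minute.
2. In each anesthetized mouse, expose the chosen segment, bring the nodes into view and start the camera before injecting.
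3. Slide the 29G needle in horizontally, bevel up, and deliver 10 µl. A small pocket under the serosa shows that you have avoided the lumen.
4. Follow the black vessel to its node and take a photograph at one minute.
5. If good pockets produce no drainage, replace the ink before questioning your technique.
6. Number the four small-intestinal nodes from proximal to distal. Expect the upper jejunum to reach the first and second, the lower jejunum the third and fourth, and the ileum the fourth.
7. Confirm the map in separate mice by injecting fluorescent antigen at the same sites and running flow cytometry after 24 hours. Labeled dendritic cells should appear only in the mapped nodes. Process nodes individually, as pooling can weaken the signal about fourfold.

Do not skip the first step. The preference among inks is qualitative, rests on one brand of each, and has no tested explanation.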